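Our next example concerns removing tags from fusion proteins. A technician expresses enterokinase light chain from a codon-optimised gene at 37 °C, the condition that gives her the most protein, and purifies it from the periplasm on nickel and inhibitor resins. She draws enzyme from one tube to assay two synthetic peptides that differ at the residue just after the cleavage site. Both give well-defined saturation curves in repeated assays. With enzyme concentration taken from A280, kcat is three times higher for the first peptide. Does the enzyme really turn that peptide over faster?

Yes, and she can read the result in the usual way. Think about when a threefold difference in this enzyme would make us hesitate. That happens when we compare preparations made from different gene versions or at different temperatures, since their quality can differ even after affinity purification.

Now, where did her enzyme come from? It came from one tube. Both peptides met the same population of molecules, with the same production history. The changed residue belongs to the substrate. If A280 overstates the working enzyme, it does so equally in both assays, and the concentration cancels when she takes the ratio.

She should fit each curve to the Michaelis–Menten equation, divide Vmax by the enzyme concentration, and report the ratio with its uncertainty from the repeated assays. To predict which peptide is cut faster at low concentration, she should compare kcat/Km. As always, her methods should say that the absolute constants are based on total protein. She has no reason to order another gene or grow cultures at another temperature to answer this question.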